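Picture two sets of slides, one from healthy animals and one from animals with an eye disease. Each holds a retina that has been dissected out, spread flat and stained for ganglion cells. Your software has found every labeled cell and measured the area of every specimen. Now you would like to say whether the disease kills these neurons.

Even perfect counting can mislead you here. Ganglion cells are sparse at the rim, and the rim is what dissection tears away, perhaps more readily in sick eyes. Lose some, and your total drops while your cells per square millimeter climb. So compare the same anatomy in everyone. Put the images on one scale, orient them alike, close the relief cuts digitally and stack them on the optic disc. Keep only the territory present in every retina of both groups. Divide each animal's count there by that area, and remember that your answer covers that territory alone.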